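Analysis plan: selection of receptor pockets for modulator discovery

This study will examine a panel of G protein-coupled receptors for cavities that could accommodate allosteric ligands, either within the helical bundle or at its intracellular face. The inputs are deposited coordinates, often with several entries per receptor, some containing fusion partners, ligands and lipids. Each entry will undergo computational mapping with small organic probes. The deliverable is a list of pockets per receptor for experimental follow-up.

Mapping data are generated by placing probes over the protein, retaining a limited number of favorable clusters, and counting how many coincide at each hot spot. Orthosteric and lipid sites absorb part of this supply, and one cavity's portion may be divided among neighboring spots. This probably helps explain why real GPCR allosteric pockets often fall below the 16 clusters expected of druggable sites in soluble proteins. That requirement could cost well over a third of them, so selection will rest on rank within each structure.

1. Each entry will be reduced to its seven-helix domain, with missing side chains rebuilt to avoid artificial cavities.
2. We will run FTMap, which orders single hot spots by cluster count, and FTSite, which orders grouped hot spots by probe-protein contacts.
3. A pocket will qualify if it holds FTMap hot spot 0, 1 or 2, or corresponds to one of FTSite's first three sites.
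4. For other pockets, adjacent hot spots sharing a cavity will be summed, starting with centers within about 5 Å. A total that reaches the top three will qualify. This step rests only on individual examples.
5. All structures of a receptor will be mapped, because counts vary with conformation, and qualifying once will suffice. Counts will set priority only, as no lower cutoff has been validated.
6. Crystallographic ligands and lipids will be overlaid to label orthosteric and lipid sites.

As a control, we will process receptors with known modulators, scoring a hit when a hot spot lies within 5 Å of the removed ligand. Misses will prompt a wider rank limit for that family, perhaps six for deep class C pockets.

Qualifying pockets will be reported as candidates with an unknown false-positive rate. Recovery may be poorer in structures solved without a modulator. Membrane-facing surfaces will be reported as unassessed, since neither program is parameterized for them.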